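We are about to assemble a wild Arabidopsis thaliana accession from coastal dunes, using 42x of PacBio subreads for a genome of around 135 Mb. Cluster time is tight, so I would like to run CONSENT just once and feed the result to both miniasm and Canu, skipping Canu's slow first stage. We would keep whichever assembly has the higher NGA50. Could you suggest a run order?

Corrected reads that suit one assembler can be very poor input for another. On data like yours, Canu given CONSENT reads without its own correction loses about a third of the assembly, and its NGA50 falls more than tenfold. Your shortcut would handicap it before the comparison began.

1. Spend the cluster time on a full run: `canu -p dune -d dune genomeSize=135m -pacbio subreads.fastq.gz`. Older releases use `-pacbio-raw`.
2. Meanwhile, run miniasm on the CONSENT reads.
3. Also run miniasm on the subreads and polish with Racon. Many correctors sharply reduce miniasm's N50 in Arabidopsis, and this will show whether CONSENT, whose effect there is not established, does so for you.
4. For each result, compare the total length and the sum of contigs above 50 kb with 135 Mb. If the CONSENT run is far short on either, go with raw input before adjusting any settings.
5. Measure NGA50 and base accuracy. CONSENT plus miniasm can beat even properly run Canu on contiguity in this species, so keep whichever complete pipeline gives the highest NGA50 at the accuracy you need.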